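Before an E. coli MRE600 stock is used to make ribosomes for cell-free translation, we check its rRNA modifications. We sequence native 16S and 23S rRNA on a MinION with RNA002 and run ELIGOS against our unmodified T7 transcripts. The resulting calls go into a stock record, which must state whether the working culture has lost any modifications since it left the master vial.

1. Run the master stock identically and check its calls site by site, because detection patterns are not consistent across labs. Expect roughly five of the 36 known sites to be missed, so a simple checklist would fail healthy stocks.
2. Tune thresholds on the master's known sites, starting from an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Allow about five nucleotides either way, since signals such as m3U1498 can be displaced.
3. Enter "undetermined" where coverage is poor or the master is also uncalled, because absence there proves nothing. This normally includes m6A1618, m4Cm1402 and all three m5C sites.
4. Flag well-covered sites called only in the master. Never excuse m6A as a class, because A2030 is normally visible and its disappearance suggests reduced RlmJ methylation.
5. Compare error rates to exclude cutoff effects. Transcript-like rates support loss, intermediate rates suggest partial modification, and master-like rates suggest an artefact.
6. Sequence the responsible gene and promoter, and confirm by SELECT or oligonucleotide mass spectrometry, since errors are indirect evidence.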